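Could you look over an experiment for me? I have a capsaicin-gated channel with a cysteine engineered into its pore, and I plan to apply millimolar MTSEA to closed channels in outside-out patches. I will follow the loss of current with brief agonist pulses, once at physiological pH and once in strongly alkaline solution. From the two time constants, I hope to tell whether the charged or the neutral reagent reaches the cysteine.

Most people would first ask whether the rate falls in step with the charged fraction. That test can reject the right species. At cysteine 679 of closed rat TRPV1, modification follows charged MTSEA, yet taking 2 mM reagent from pH 7.4 to about 10 removes at least nine tenths of that form and merely halves the rate. The reaction is probably close to saturation.

Start instead with a 20-fold dilution at pH 7.4, using fresh reagent and correcting for rundown. If the time constant τ lengthens about 20-fold, simple scaling holds over that range at that pH.

If it lengthens far less, try fitting τ = a + b/C, where C is concentration and the intercept a is free. Keep the fit if it predicts a third concentration, and otherwise dilute until rate is proportional to dose.

Then repeat both concentrations in your alkaline solution. Measure its pH, calculate the charged fraction as 1/(1 + 10^(pH − 8.5)), and plot τ against the inverse concentration of each form. Choose the form that better explains all four conditions.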